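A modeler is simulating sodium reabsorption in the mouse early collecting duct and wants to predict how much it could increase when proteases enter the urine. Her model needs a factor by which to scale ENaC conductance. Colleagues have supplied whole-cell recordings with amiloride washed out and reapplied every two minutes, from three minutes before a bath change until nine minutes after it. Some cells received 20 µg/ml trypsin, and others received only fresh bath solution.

Let ΔI be unblocked minus blocked current in each cycle, and let B be its value at −1 minute. Write a treated cell's current as

ΔI(t) = B[1 + u(t) + a(t)],

where u is spontaneous run-up and a is the contribution of trypsin. Dividing by B gives R(t) = 1 + u(t) + a(t), so the raw ratio would build drift into the model.

Mock cells of the same segment and genotype have a = 0, and their mean R estimates 1 + u(t). Since u keeps growing, it cancels only when both groups are read at the same time.

That time must be early, because a peaks at about 3–5 minutes and then shrinks. The final reading would understate activation. For each treated cell, therefore, calculate

a = ΔI(+3)/ΔI(−1) − mean mock R(+3).

Use 1 + mean a as the provisional scale factor. The timing has support from only one laboratory, so overlay both groups to check for rapid, early separation. The factor describes trypsin-activatable current and must be re-established for urinary proteases.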